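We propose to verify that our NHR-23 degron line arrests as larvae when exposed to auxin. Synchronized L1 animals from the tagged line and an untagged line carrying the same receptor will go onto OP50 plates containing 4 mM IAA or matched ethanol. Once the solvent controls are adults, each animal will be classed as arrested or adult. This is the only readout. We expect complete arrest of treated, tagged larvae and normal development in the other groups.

The decisive feature is that the target is NHR-23 and the outcome is all-or-none arrest. Its depletion arrests larvae on either IAA or K-NAA, the water-soluble potassium salt of naphthaleneacetic acid, so the answer does not hinge on which is chosen.

That choice matters for targets such as NHR-25, where arrest can be absent on K-NAA. It also matters for food-sensitive measurements, because high-dose IAA from ethanol gives poorer OP50 lawns. In this design, untagged animals reaching adulthood on the same IAA medium will show that neither the food nor the compound accounts for a complete developmental block.

For each plate, we will divide the number of arrested larvae by the number of animals scored. Counts and proportions will be reported for all four groups, with missing animals listed separately. The tagged line on ethanol will establish that the strain develops without induction.

We will keep the IAA protocol and attribute arrest confined to the treated, tagged group to NHR-23 depletion.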